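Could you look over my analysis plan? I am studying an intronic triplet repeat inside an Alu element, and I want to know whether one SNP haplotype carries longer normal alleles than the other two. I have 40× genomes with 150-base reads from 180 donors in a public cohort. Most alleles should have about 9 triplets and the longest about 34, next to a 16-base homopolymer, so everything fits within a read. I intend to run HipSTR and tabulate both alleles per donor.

Use those genomes for SNP haplotypes, but measure the repeat by deep long-read amplicon sequencing in every donor you compare. At a repeat like yours, HipSTR and ExpansionHunter can each disagree with amplicons in most carriers of longer normal alleles. HipSTR often reports only the short allele, which would shrink the difference you are looking for. ExpansionHunter may err differently.

One likely cause is a shortage of spanning reads. Each allele gets about (C/2) × (R − L − 2F)/R, where C is depth, R is read length, L is repeat length including the homopolymer, and F is the required flank. With 10-base flanks, your short allele gets about twelve reads and your longest fewer than two, before any losses from Alu mapping. You cannot just resequence doubtful calls, because a missed allele can leave a convincing homozygote.

1. Assign SNP haplotypes and choose informative donors.
2. Order genomic DNA for all of them from the cohort's biorepository.
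3. Run long-range PCR from unique sequence outside the Alu, and record gel sizes.
4. Purify and sequence the products, using one basecalling model. About 3,000 nanopore reads through the repeat per donor can support both consensus alleles, though the minimum is unknown.
5. Genotype with TRGT, keeping the repeat boundaries fixed.
6. Inspect the reads, especially where calls conflict with the gel or haplotype. PCR can stutter and favor short products. Two short alleles in a long-haplotype carrier suggest dropout, although rare recombinants exist.
7. Size a subset by capillary fragment analysis before calling counts exact. Depth cannot remove a systematic basecalling offset.

The evidence against short reads comes from one locus and assumes the amplicons are right. If you want to substitute a short-read method, first test it against validated amplicon counts in a few dozen donors enriched for longer alleles. Score exact agreement for both alleles, missed alleles, and signed error by length.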